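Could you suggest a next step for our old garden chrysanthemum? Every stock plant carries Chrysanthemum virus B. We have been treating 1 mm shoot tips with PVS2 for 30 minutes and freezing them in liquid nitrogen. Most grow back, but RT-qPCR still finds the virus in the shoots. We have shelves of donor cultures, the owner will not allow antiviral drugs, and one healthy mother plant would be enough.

I would lengthen the PVS2 treatment until only about 3–5% of frozen tips make shoots. Conditions that give good recovery probably also protect infected cells beside the meristem. With stubborn viruses, cutting the time or extending it modestly tends to cost shoots without removing infection.

This advice rests on slender evidence from potato, so treat it as untested in your crop. Potato work starts at 135 minutes at 22°C, but you must find your own time. Pilot progressively longer exposures, using 15-minute steps as recovery falls. Score organized shoots, since many living tips never produce one. Always include the freeze, because PVS2 by itself is unlikely to clear the virus.

Next, multiply the regrowth fraction by the expected clean fraction to get y. You need ln(0.05)/ln(1−y) tips for a 95% chance of at least one clean plant. Assuming 4% regrowth and a quarter clean, that is about 300.

Assay every regenerant by RT-qPCR at three months, and accept a mother plant only if it is negative again after three months in the greenhouse.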